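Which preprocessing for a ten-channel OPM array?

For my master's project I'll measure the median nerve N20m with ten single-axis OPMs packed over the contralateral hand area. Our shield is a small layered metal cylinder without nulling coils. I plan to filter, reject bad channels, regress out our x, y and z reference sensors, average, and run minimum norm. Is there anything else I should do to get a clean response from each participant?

**Best answer:** Try first-order homogeneous field correction between regression and epoching. Put each good sensor's unit sensing direction in a row of a matrix N, then replace your channels-by-time data Y with Y − NN⁺Y, where N⁺ is the pseudoinverse. That removes three spatial dimensions. Second order removes eight, so be wary of it with ten channels, although its effect on such arrays isn't established.

Your sensor N20m will come out about half as tall, which makes it tempting to undo the step. However, signal-to-noise ratio (SNR) generally goes up in both sensor and source space, beyond what regression achieves. Think roughly threefold for the best source SNR, without counting on that much at the sensors.

Check by running everything twice, with identical channels, trials and inverse method. Compute SNR = |peak mean − baseline mean| / baseline SD, using 3 ms around the peak and −0.2 to −0.1 s as baseline. Compare each person's best sensor and best source region, and judge their locations across the whole sample.

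If SNR is generally higher and peaks around central cortex, keep the step. Write up both versions if results are mixed, and otherwise skip it.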